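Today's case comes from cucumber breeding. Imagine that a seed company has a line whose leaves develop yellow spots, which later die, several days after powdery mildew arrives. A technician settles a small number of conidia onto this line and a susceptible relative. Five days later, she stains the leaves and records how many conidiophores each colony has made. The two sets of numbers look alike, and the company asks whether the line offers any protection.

Think about what the fungus had experienced by day five. It lives off living cells, and hardly any had died. With few spores on a leaf, the host's reaction can also be slower and less extensive. Her assay could therefore label a resistant line susceptible.

Three changes matter most: inoculate heavily, wait until the lesions have had time to develop, and express reproduction per area.

Begin with young plants of equal age, and expose both lines together to around 100 conidia per square millimetre. Lay agar-coated coverslips among them so that you can count what fell. Plan on a seven-day harvest. Those figures have a slender basis in Arabidopsis, so run a cucumber pilot and adjust the date to about three days after spotting starts.

At harvest, take comparable leaves from at least ten separate plants per line. Use photographs to measure how much is green, yellow and brown, and confirm that uninoculated plants have no spots. Then stain with trypan blue and count mature conidiophores in five randomly placed fields per leaf, each about 0.16 square millimetres. What if a field lands on dead tissue with no fungus? You write down zero and keep it.

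You can no longer distinguish colonies, so divide the total count by the combined field area, here 0.8 square millimetres. The plant is your replicate. Then do the experiment again on another occasion.

Alongside this, maintain plants at about one conidium per square millimetre, measuring hyphae through day four and conidiophores per colony on day five. An ordinary start followed by poor sporulation suggests resistance that acts late, though whether cell death is responsible remains open. Believe a negative only when lesions clearly preceded harvest. Finally, to learn whether dose or waiting made the difference, compare the lines by area at 1, 20 and 100 conidia per square millimetre on both days.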